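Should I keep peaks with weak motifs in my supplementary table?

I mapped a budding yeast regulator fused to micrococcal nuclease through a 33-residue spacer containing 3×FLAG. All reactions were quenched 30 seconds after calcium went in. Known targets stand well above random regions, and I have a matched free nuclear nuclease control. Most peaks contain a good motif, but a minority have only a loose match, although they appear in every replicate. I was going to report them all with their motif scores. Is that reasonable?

A tethered nuclease cuts first near where its partner is bound, while longer digestion gives it more opportunity to cut elsewhere. Poor-motif peaks are therefore suspect when they emerge only late, at around 20 minutes. Those might be nonspecific cuts in open chromatin near real sites, although that explanation is unsettled, and they need independent validation.

Your reactions ended at 30 seconds, so none of your peaks arose from prolonged digestion. Go ahead with the table.

Count fragment ends, multiply by genome size over mapped fragments, and subtract the control normalized the same way. Apply one peak threshold regardless of motif quality, keep the reproducible calls, and list their coordinates, signal and motif score. A loose match alone is no reason to discard an early peak. The enrichment at known targets also shows that your construct works as built.

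If you later add an orientation plot, restrict that plot to strand-aligned matches with p < 0.001, because weak matches may show no asymmetry. They still belong in the site list.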